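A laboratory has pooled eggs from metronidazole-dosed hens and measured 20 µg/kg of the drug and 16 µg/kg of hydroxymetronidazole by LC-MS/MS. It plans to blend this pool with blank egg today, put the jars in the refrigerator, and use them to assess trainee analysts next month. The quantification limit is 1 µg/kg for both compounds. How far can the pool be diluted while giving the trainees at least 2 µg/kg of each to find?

The trainees will measure whatever survives until extraction. Blending by a dilution factor D takes the starting concentration C₀ to C₀/D. Storage then leaves a fraction f, so

C = f × C₀/D.

Internal standard added at extraction arrives after this loss and cannot cancel f. Requiring C to reach a target T gives

D ≤ f × C₀/T.

Calculate this for both compounds and take the smaller answer. Assuming f = 1 suggests an eightfold dilution. However, a month at 4 °C leaves only roughly 0.40 of the metronidazole and 0.25 of the metabolite. That blend would end near 1 and 0.5 µg/kg, and competent trainees could fail. Refrigeration allows at most D = 0.25 × 16/2 = 2, with no margin.

At −20 °C, f stays near 1 for a month. Therefore, blend about sixfold to leave some margin, assay the blend, and freeze single-use portions today.

The fractions rest on limited evidence, so check stored portions in replicate against fresh standards before the assessment. Grade trainees against measured concentrations, never predicted ones.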